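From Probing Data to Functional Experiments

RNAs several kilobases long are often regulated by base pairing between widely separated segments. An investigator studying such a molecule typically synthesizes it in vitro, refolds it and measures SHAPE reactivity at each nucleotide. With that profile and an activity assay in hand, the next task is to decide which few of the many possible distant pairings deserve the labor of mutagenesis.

A SHAPE-directed model alone is an incomplete source of candidates. It penalizes pairing at reactive nucleotides, yet transient or protein-dependent helices may be open, or paired differently, in the refolded sample. Suboptimal sampling inherits the same penalties.

The full sequence should therefore be folded twice, with and without reactivities. Allow unlimited pairing distance, force only independently verified structures, and sample both ensembles. Sort the long-range helices into those common to both folds and those unique to each. Test some from all three groups, ranking by pairing probability within each group. A helix predicted only without SHAPE should lose no priority for having reactive strands or local alternatives.

Compensatory mutation provides the check. With wild-type activity set to one, independent defects predict a double mutant equal to the product of the singles. Activity clearly exceeding that product and both singles supports pairing.

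This strategy rests on limited evidence, and only the mutants will show how many of the added candidates are real. Both folds can miss contacts, including pseudoknots.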